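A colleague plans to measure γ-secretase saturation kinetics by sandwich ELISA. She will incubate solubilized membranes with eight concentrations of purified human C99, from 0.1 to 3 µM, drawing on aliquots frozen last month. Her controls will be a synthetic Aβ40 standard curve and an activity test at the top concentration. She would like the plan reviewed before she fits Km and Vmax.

Neither control tests the low-substrate reactions on which Km depends. In a γ-secretase assay read by AlphaScreen, frozen C99 is reported to give scattered low-substrate signals while staying highly active at saturation, particularly after more than a week at −80°C. Synthetic peptide can also calibrate well without behaving like a reaction sample. Nobody should assume that an ELISA shares the storage problem, but there is enough reason to check.

The simplest change is to purify C99 and start the reactions immediately. If she needs the aliquots, she should first run three reactions at 0.1 µM, along with inhibitor blanks. She should read each at three twofold dilutions within her ELISA's linear range, against standards containing as much C99 as the diluted sample. She can then subtract the blanks and multiply by the dilution factors.

The replicates must agree, and the corrected concentrations must stay constant within replicate error. If they do, she can proceed provisionally and compare once with fresh C99 before reporting Km. If either test fails, she should run the curve on a new preparation.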